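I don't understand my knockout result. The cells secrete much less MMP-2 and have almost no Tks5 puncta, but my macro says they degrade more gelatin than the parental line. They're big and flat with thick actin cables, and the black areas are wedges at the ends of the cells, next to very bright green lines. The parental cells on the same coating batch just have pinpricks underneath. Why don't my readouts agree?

Your macro is most likely counting gelatin that the knockout cells have pulled aside. Big, flat cells with thick stress fibres pull hard on the adhesions at their ends, which can rip the film into wedges and bunch it into bright green lines. The macro sees only black pixels, so it scores these tears along with true digestion, such as the parental pinpricks. Your MMP-2 and Tks5 results are probably right, and the knockout may well degrade less.

Here is how I would settle it:

1. Look at the gelatin channel alone in your existing images. Rims brighter than the untouched coating indicate accumulated material, provided they aren't bleed-through from the actin stain. A z-stack may show folds.
2. Plate both lines with vehicle, 10 to 25 µM GM6001 or 10 µM Y-27632, adding the drugs as the cells attach. GM6001 should remove the parental pinpricks but spare the wedges, while relaxing the cells with Y-27632 should reduce the wedges. Use Y-27632 only as a diagnostic, since it can also affect invadopodia.
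3. Make the film harder to tear. Use acid-washed glass, poly-L-lysine, a thin gelatin layer and fresh 0.5% glutaraldehyde for 15 minutes, then fix at the earliest time that gives clear parental dots. A batch that holds parental cells can still fail under stronger ones.
4. Outline tears and folds before thresholding, and exclude them from the macro's background estimate and degraded area. Go by sharp edges and bright rims, since digested spots can merge and defeat a size filter. Set the rules using both lines and the GM6001 images, apply them blind and report the GM6001-sensitive area per cell, counting cells in the same scorable regions. Also report torn area and the fraction of cells excluded, and compare results with and without exclusion, because it may remove the most affected cells.

If GM6001 does prevent the wedges, proteolysis may be weakening the film before it tears. MT1-MMP can act at focal adhesions without Tks5 puncta, so I would check that next by knockdown.

If you can't stop the tearing or separate it from digestion, report the knockout as unquantifiable in this assay and use dye-quenched gelatin with and without GM6001, which reports cleavage as a gain in signal. A rescue line or second clone will also tell you whether the contractile phenotype really comes from your knockout.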